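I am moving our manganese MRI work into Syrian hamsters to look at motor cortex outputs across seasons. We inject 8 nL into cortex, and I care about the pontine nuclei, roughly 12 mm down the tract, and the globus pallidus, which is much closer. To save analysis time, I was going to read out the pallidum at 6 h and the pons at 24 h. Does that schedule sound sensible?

That schedule could catch both regions at their weaker time. At approximately 5 mm/h, manganese reaches the pons in two to three hours. Its direct supply then dwindles as the injection site drains, so it may be dimmer by morning. The pallidum can go on accumulating, perhaps by way of the striatum.

Provisionally swap your choices, but this reasoning comes from sparse mouse data and your brains are larger. Run a pilot at 30 min, 3, 6, 12 and 24 h. Track both regions and the injection site as percent change from 30 min, then choose your readouts.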